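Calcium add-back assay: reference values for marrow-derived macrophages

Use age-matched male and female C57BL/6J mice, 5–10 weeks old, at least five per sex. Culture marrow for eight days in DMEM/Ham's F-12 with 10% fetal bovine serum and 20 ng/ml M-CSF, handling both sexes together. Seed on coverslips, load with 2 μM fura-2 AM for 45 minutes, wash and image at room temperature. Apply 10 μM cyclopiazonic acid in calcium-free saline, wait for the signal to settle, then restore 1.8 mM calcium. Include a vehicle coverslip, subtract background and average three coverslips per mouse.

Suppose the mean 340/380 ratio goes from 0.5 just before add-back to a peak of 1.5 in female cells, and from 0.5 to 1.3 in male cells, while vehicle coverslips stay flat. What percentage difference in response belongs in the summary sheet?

The 340/380 ratio reports calcium binding to fura-2, so the rise on add-back reflects entry minus clearance. Without store-operated entry, you would see little more than the vehicle trace. Your flat vehicle coverslips argue against ordinary leak or a solution-change artefact, and cyclopiazonic acid largely removes reuptake into the endoplasmic reticulum.

Macrophages can trap dye in organelles and have some autofluorescence, either of which could blunt the rise. To create this gap, though, that would have to remove about a fifth of the response selectively in male cells. With shared culture and loading and identical starting ratios, that is unlikely. The ratio is also not linear in calcium, which limits how you label the percentage but does not reverse the comparison.

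Subtract the baselines, giving responses of 1.0 in females and 0.8 in males. Enter that the female response is 25% greater than the male response, or equivalently that the male response is 20% smaller, measured as the peak increase in 340/380 ratio after add-back. Comparing raw peaks would give about 15%, but that includes signal present before calcium was restored.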